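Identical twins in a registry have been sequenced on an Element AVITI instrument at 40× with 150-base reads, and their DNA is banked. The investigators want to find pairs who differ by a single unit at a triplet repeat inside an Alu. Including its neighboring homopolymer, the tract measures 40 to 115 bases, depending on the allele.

At depth C and read length R, each allele receives C/(2R) read starts per base. Crossing L bases with two F-base anchors leaves about R − L − 2F usable starts, giving (C/2) × (R − L − 2F)/R reads.

With F = 10, the longest allele gets two, and Alu mismapping removes more. It can vanish unnoticed.

Therefore, reserve short reads for SNP haplotypes, and sequence uniquely primed amplicons from every twin to about 3,000 spanning nanopore reads. Averaging leaves basecalling bias intact, so use one model and verify a subset by capillary sizing.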